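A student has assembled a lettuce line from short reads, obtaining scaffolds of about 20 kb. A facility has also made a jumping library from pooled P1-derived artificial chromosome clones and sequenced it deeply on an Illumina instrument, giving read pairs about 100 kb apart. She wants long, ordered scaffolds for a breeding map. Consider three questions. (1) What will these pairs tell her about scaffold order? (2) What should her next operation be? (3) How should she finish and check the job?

1. Pairs spanning five scaffold lengths connect distant pieces and miss those between. Even in great numbers, they can leave neighbors in separate, interlaced chains, inflating the assembly.
2. She should obtain shorter-range connections by aligning an existing, independent assembly of a close, collinear lettuce, even an unfinished one. Scaffolds matching uniquely and successively along one of its fragments are joined when two observations agree. She borrows placement and direction, leaving her bases unchanged.
3. She then adds the 100 kb pairs, checks for excess total length, and uses markers to look for concealed rearrangements.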